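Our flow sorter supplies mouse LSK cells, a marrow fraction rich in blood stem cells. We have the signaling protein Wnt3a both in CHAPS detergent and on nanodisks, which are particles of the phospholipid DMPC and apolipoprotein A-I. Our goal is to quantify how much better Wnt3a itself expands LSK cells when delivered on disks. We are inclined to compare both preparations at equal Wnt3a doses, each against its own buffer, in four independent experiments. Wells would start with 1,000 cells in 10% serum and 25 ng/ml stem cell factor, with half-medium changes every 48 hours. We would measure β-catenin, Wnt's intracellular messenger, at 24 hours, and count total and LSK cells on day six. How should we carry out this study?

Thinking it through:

The difficulty is that your two preparations differ in more than how they present Wnt3a. The disks also bring DMPC and apolipoprotein A-I, and their buffer contains neither. Apolipoprotein A-I and phospholipid particles accept cholesterol from membranes, and membrane cholesterol influences growth factor signaling in blood progenitors. The disks could therefore change proliferation or survival by themselves, and a buffer comparison would credit that change to Wnt3a. Serum already supplies lipoproteins, but lipid-rich, cholesterol-free disks are especially good acceptors, and each feed would replenish them.

Your β-catenin measurement would not separate these explanations. A rise at 24 hours would show that Wnt3a is signaling, but the carrier could still produce much of the growth by day six. Four independent experiments would simply reproduce that bias.

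CHAPS could exaggerate the advantage from the other side by harming cells. However, provided its buffer control contains the same final detergent concentration, that harm appears in both wells and is largely accounted for. Wnt3a also loses activity as detergent is diluted, but protection against that loss is part of the delivery benefit you want to measure. Differentiation could inflate total cell numbers without expanding the starting population, and your separate LSK count handles this, as long as you describe the result as LSK expansion.

I would run your design with one addition, empty disks prepared in the same way and matched for DMPC and apolipoprotein A-I at every dose and feed. Within each experiment, divide the LSK yield with Wnt3a disks by the yield with empty disks, and divide the yield with detergent Wnt3a by that with CHAPS buffer. The ratio of those two gains, analyzed on a log scale across the four experiments, estimates how much better Wnt3a itself works on disks. I cannot tell how large the carrier effect will be, but I am confident that you need this control to assign the improvement to Wnt3a.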